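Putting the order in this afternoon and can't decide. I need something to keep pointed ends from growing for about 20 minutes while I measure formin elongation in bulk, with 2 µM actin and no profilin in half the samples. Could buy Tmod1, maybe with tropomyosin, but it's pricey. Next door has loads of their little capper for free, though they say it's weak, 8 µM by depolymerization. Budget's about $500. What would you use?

I'd use neither, unless your formin is a slow one. At 2 µM actin, pointed ends add about 2 subunits per second against about 22 at free barbed ends. With an mDia1-like formin, that's only about 10% of the signal, and excess profilin all but eliminates it.

Instead, run the same seeds with barbed ends blocked by 20 to 50 nM capping protein, with and without profilin, and subtract those slopes. Cytochalasin D is a cheap, less clean substitute. Use initial rates, and include formin without seeds, since nucleation over 20 minutes could be the bigger error.

If your formin strongly slows barbed ends, as Cdc12 and mDia2 do, pointed ends could contribute a quarter to nearly all of the growth without profilin. Then I'd try the free capper first. The 8 µM describes subunit loss, and some cappers block growth at far lower concentrations. Theirs may not, so titrate 5 nM to 10 µM on capped seeds with 2 µM actin. Take the lowest dose that holds about 90% inhibition for 20 minutes, and check that it doesn't nucleate filaments or alter barbed-end growth.

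If that fails, I'd buy Tmod1 alone, preincubate it with the seeds and keep it at 1 to 2 µM final. That's 4 to 8 µg per 100 µL reaction, so check that $500 covers your samples. Skip tropomyosin, which can itself change formin activity.

So this afternoon, order capping protein if you can't borrow some, and hold off on Tmod1.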